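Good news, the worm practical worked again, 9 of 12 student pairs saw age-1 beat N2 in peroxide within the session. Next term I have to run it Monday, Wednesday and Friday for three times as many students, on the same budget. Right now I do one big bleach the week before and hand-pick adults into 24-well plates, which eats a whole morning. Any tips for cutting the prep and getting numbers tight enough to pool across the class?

The biggest saving is to stop picking and pipette the worms. Wash synchronized young adults off with M9 containing 0.01% Triton X-100 so they don't stick to plastic, let them settle, and rinse two or three times. That removes larvae and also bacteria, which break down peroxide. Count a few drops, adjust to about 15 worms per 20 µl, and dispense with a cut tip, mixing between wells. Students can do this themselves and record their starting counts.

You can keep the single bleach. Hatch the eggs in M9, hold the L1s with gentle rocking, and plate a batch about three days before each class at 20°C. A Thursday bleach gives platings on Friday, Sunday and Tuesday, at roughly 1,000 worms per well-seeded 9 cm plate. The catch is that longer L1 starvation can delay growth and change stress resistance, so for the tightest data I'd do a small bleach four days before each session. Either way, treat both strains identically and grow half as many again as you need.

Much of your scatter probably comes from scoring. Code the strains, show a short video of live and dead worms, and use one rule, such as no movement after three touches. Give each pair two or three wells per strain and a buffer control, with fixed scoring times. Keep your current peroxide dose, but dilute it fresh each day as one class batch from the same refrigerated bottle. Pairs can share a plate to save plastic.

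For pooling, have everyone enter day, pair, strain, time, number alive and total into one sheet. Calculate the difference between age-1 and N2 for each pair at a time point chosen beforehand, then plot those differences by day. This cancels much of the scorer and day variation, and lets pairs with a reversed result see where they fit. Rehearse once before term, because washed worms may die faster than picked ones that carry food along.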